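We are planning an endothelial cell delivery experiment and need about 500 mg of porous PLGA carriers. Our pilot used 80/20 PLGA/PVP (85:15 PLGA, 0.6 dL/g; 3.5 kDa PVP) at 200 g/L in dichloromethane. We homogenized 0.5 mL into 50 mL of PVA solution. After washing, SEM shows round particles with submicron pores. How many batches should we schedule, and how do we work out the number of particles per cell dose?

Multiplying up the pilot would give you a stock of finely pored particles, which tend to carry fewer cells than open ones. The batch count depends on the oil volume, so derive that first.

Pores are the spaces left by PVP domains trapped as a droplet hardens. Hardening requires dichloromethane to leave, and water holds only about 1–1.5% v/v. Your bath, at 0.5/50 = 1%, can absorb essentially all of it, which probably fixes the domains while they are tiny. Far above saturation, droplets stay soft and PVP may escape. Large pores would then require an intermediate delay. This explanation is untested, but it fits the working window: at 80/20, pores are micron-scale at 2–2.5%, somewhat above saturation, and small or absent from 3%.

1. Set oil volume = 0.02 × bath volume, or 1.0 mL for your 50 mL.
2. Inject into 0.5% w/v PVA and homogenize for one minute at 10,000–13,000 rpm.
3. Evaporate overnight at room temperature, freeze-dry, wash out the PVP and sieve to 40–100 µm.
4. Because evidence for the window is limited, also prepare 0.75, 1.25 and 1.5 mL batches. Measure pores on several particles from each by SEM, and check PVP removal by FTIR.
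5. If you need pores of ten microns or more, hold 2% and move toward 40/60 PLGA/PVP.
6. Calculate yield per batch as oil volume × 200 mg/mL × PLGA fraction × recovered fraction. Before losses, 1.0 mL gives 160 mg at 80/20 or 80 mg at 40/60.
7. Divide 500 mg by that yield and round up. You need at least four or seven batches, respectively, and more once you have weighed your sieving losses.
8. Seed the final particles and count cells per particle. Divide the intended cell dose by that average to get particles per dose.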